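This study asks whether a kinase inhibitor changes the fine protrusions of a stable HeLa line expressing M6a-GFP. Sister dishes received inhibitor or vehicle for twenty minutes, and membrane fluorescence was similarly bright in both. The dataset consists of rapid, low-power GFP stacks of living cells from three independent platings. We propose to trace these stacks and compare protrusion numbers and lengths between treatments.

Selective undercounting arises when an added stain, such as DiI-C18, incompletely fills thin tubules that are more common in one group. Fixation can remove or shorten them as well. Here, both treatments were recorded alive through the tag on the tubule-forming protein itself, so neither source of loss applies.

Tracing will proceed as proposed. An analyst blinded to treatment will measure each protrusion from base to tip, count those exceeding 5 µm, and record detached fragments separately. We will summarize each dish and compare inhibitor with vehicle within each plating.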